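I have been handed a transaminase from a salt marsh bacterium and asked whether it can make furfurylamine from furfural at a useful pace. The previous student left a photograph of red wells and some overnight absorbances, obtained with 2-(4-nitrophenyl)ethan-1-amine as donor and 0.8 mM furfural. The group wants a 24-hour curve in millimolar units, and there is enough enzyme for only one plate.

My instinct is to mix before reading, but the red material is a solid, and even a uniform opaque slurry is only semi-quantitative. I need it deposited as a transparent layer. So I will apply clear adhesive PCR film and shake the plate inverted, letting the liquid wet the glue where the solid collects. Each reading means flipping it upright, measuring through that film at 440 nm, and flipping it back. One seal must last all day, because the signal leaves with it. Pyruvate standards, run to completion alongside, will supply the millimolar scale.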